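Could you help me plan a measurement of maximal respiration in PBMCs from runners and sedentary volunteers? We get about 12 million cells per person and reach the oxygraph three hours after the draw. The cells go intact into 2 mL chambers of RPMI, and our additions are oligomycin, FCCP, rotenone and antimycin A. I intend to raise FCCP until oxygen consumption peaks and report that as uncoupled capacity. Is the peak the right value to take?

Yes, take the peak. Titrating to a maximum misleads in PBMC work when the reagent is digitonin, because the detergent dose giving the fastest respiration with succinate and ADP goes on to depress uncoupled capacity. Your cells stay intact and receive no detergent, so the ordinary FCCP titration is appropriate.

1. Calibrate the oxygen sensors in your medium at 37 °C, and apply the instrumental background correction.
2. Count the cells and check their viability. Load at least 10 million per chamber, which gives 5 million/mL, and use the same density for everyone. Sparse suspensions can give low capacities per cell.
3. Close the chamber, wait for a steady rate, and record routine respiration.
4. Add oligomycin to no more than 50 nM, and record leak respiration once the rate settles. Oligomycin can itself lower the uncoupled rate, so leave it out if you do not need leak.
5. Add FCCP in small increments, such as 0.5 µM, allowing a plateau after each. Stop when another addition gives no rise or a slight fall. Use the highest stable plateau, since excess FCCP inhibits respiration. Reoxygenate if oxygen runs low.
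6. Add rotenone and antimycin A, and record the residual rate.
7. Subtract that residual from each earlier rate, and express the results per million cells. The corrected FCCP maximum is your uncoupled capacity. Subtracting corrected routine respiration from it gives the reserve capacity.

Titrate every sample, because the FCCP requirement can vary between people. Keep the three-hour delay and the isolation procedure the same for runners and sedentary volunteers, and spread both groups across chambers and days. You can then compare their capacities as you planned.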